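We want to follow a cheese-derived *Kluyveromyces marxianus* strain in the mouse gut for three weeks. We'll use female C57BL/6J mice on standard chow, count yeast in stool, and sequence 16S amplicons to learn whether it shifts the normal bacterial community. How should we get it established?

**Best answer:** The community that may resist your organism is also your readout. Making room for an arrival by suppressing residents changes what you came to measure. With the customary antibiotics, you would be sequencing a damaged flora, and could miss effects on bacteria that the drug had eliminated.

Drugs aren't always necessary. One gavage of 10⁸ *Candida glabrata* cells can leave about 10³ CFU/g in untreated ceca three weeks later. That is one facility's experience, however, and others see clearance within days, for reasons unknown. Your species needs its own test.

Pilot a single gavage on plain water in several cages, taking 10⁸ cells as a starting guess, with saline controls housed apart. Plate undiluted stool twice weekly and cecum on day 21. Using 0.1 mL from 50 mg in 1 mL detects 200 CFU/g. Proceed if most mice plateau and stay positive while controls remain negative, but allow for clearance in your schedule.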